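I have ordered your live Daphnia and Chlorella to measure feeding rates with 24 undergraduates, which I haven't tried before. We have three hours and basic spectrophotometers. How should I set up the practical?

Have twelve pairs each compare algal loss with and without Daphnia.

1. Dilute Chlorella in dechlorinated water to an absorbance near 0.1 at 680 nm.
2. Give each pair four 10 mL tubes of it, two with twenty large adults each and two without. Transfer animals on mesh to avoid dilution.
3. Read starting absorbance, then leave in darkness near 20 °C for 90 minutes, inverting gently every 20 minutes.
4. Mix, remove the animals and read again.
5. Calculate clearance in mL per animal per hour as ln(final control absorbance/final grazed absorbance) × volume/(animals × hours), and pool the results.

You'll need 480 adults plus spares. Try it beforehand, aiming for a 20 to 40% drop. If it's smaller, halve the volume or allow two hours.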